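A neuroscientist would naturally assume that same-age controls make any recording day fair. Yet suppressing the protein DPP6 in cultured cerebellar neurons can seem ineffective at one week and alter their electrical properties strongly at two, probably because they have matured. Equal age doesn't guarantee that an effect has had time to appear.

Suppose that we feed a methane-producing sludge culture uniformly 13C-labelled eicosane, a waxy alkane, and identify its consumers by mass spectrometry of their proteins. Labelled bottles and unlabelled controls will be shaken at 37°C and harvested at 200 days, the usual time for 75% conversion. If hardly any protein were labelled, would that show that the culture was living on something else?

A single inspection, timed for the ordinary case, cannot separate late from absent. Like the early recording, this harvest could precede the response, and we would wrongly deny that the microbes eat wax.

On fully labelled hexadecane, a shorter relative, methanogenic cultures can fall many weeks behind, although ordinary isotope effects are small. Why is unknown, and whether eicosane does this needs checking with methane curves from both treatments.

Harvest each at 75% conversion, allowing 400 days. Without monitoring, try controls at 180, 200 and 230 days and labelled bottles at 210, 280 and 340. Measure the leftover wax, and interpret the proteins only between bottles at comparable conversion.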